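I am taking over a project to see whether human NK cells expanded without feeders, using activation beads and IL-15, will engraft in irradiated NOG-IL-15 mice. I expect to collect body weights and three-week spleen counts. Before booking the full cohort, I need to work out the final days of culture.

Early weights can reflect how the injected cells were cultured. NK cells from feeders with IL-15 and IL-21 make this strain lose weight at 24–48 hours, which washing and 2–4 final days without cytokines prevent. Beads are a different process, so I'll pilot rested cells, equally washed unrested cells from the same donor, and vehicle in identically irradiated mice, weighing beforehand and daily for at least three days. If nobody loses weight, resting is optional for this donor. If only unrested recipients do, and rested cells persist, I'll adopt it.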